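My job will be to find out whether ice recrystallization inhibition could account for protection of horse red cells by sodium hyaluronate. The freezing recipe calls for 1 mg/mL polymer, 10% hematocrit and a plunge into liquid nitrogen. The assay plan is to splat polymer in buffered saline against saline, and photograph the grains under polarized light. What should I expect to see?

Reading the two recipes side by side, I see that I'd be testing a part and drawing conclusions about the whole. That only works if the things left out have no influence on the thing kept in. Here I'd be leaving out cells that fill a tenth of the volume.

I expect the planned pair to look alike, as they do for medium molecular weight hyaluronate at this concentration. But the same polymer does reduce grain size among sheep red cells. The evidence is thin and the explanation unproven, so for horse cells this is just a suspicion. If it holds, my assay would understate inhibition, and I'd cross off a live explanation.

I can't treat a cell-free negative as a negative for the suspension, then. I'll prepare four groups: saline, polymer, washed cells, and polymer with washed cells. The cells-only group will tell me whether cells simply get in the way of the ice. I'll match hematocrit at 10%, bracket it with 5% and 15%, and make three independent preparations. After 20 minutes at −8 °C, I'll average the ten largest crystals per field. If cells bring out an activity, the polymer should reduce that average by a clearly greater fraction with them than without.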